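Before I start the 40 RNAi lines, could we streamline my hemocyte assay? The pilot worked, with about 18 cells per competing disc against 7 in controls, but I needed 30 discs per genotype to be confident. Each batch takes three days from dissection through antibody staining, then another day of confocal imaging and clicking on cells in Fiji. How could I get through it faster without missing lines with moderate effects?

I'd replace the antibody with a nuclear hemocyte reporter, automate the counting, and screen in two rounds so that only candidates need 30 discs. That should bring a batch down to a day or two.

1. Put srpHemo-H2A::3xmCherry into your tester stock, so every RNAi cross inherits it. Fix for 30 minutes in 4% paraformaldehyde, wash as below, add DAPI and mount the same day. Check it once against your antibody. If building the stock would take too long, try primary overnight at 4°C and secondary for two hours at room temperature, which finishes on day two.
2. Keep three or four 10-minute washes in PBS with 0.1% Tween-20, rotating gently. Loosely stuck hemocytes inflate and scatter control counts, while recruited ones seem to grip harder, though rough washing strips both. This may not hold in every lab, so first compare zero to five washes with your full staining protocol. Choose a point where controls are low and consistent but competing discs still retain cells.
3. Image with a 20x objective, 512 by 512 pixels and 2 to 3 µm steps, using saved stage positions. Widefield is faster still if it reproduces your confocal counts.
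4. Write a Fiji macro that projects the stack, subtracts background and runs Find Maxima or StarDist within the disc outline. Validate it on about 20 hand-counted discs, including crowded ones. For surface antibody staining, positive area is easier to automate than cell number.
5. Start with about 15 discs per line, from separate larvae and two vials. Run eight to ten lines per batch, sharing about 30 competing discs with control RNAi and a smaller noncompeting group.
6. Use a generous cutoff. Halving the response would give 12 or 13 cells, so advance anything at about 15 or below, plus clear increases. If your SD is around 8, that should catch roughly 80 to 85% of those half effects and pass about 10 to 15% of inactive lines. Resample counts from the new protocol to check, and go to 20 discs if they are noisier.
7. Retest candidates blind with 30 discs from fresh crosses, then confirm with an independent RNAi.

Keep larval age and the number, length and agitation of washes consistent. Record clone and disc area too, because a line that simply removes the clones will look like a recruitment hit.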